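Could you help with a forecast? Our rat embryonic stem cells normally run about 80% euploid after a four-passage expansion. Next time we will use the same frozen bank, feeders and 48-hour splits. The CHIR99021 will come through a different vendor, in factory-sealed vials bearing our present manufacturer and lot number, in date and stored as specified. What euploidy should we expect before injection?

Buying elsewhere raises the question of whether your past figures still apply, since separately manufactured products can behave differently under one chemical name. For this inhibitor, another product of similar stated purity can double aneuploidy or worse in about three passages, with nothing obvious in growth or survival. That would call for karyotyping parallel cultures before switching.

But the material itself has to differ, and your vials come from the very batch that you already use. Whatever impurities it contains are already reflected in your records, and only the seller has changed.

Expect about 80% again, allowing for ordinary counting scatter. Make up the inhibitor as usual, expand the cells directly, and plan from your existing rate, with just your normal karyotype before injection.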